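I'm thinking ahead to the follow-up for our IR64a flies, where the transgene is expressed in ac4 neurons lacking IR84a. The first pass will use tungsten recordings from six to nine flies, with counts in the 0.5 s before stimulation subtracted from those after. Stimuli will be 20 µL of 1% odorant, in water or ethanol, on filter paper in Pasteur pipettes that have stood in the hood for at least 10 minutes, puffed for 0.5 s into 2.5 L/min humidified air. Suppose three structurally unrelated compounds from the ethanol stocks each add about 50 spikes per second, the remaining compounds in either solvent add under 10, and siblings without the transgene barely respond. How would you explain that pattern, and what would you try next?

All three hits come from ethanol stocks, which makes me think about the solvent first. Ten minutes in the hood won't necessarily clear 20 µL of ethanol from inside a pipette, and the quiet siblings wouldn't exclude an ethanol response that depends on IR64a. But the other ethanol stocks delivered essentially the same amount of solvent, stood just as long, and added under 10 spikes per second. That caps ethanol's contribution well below the 50 you see, so the responses belong to what is dissolved in those three stocks.

I'd explain the pattern as IR64a forming a working receptor with the IR8a co-receptor that remains in these neurons, and giving them its own odour specificity. The siblings show that the neighbouring ac4 neurons and the puff itself account for little of it. Unrelated structures are no great surprise, since one receptor can accept several kinds of ligand, and a single 1% dilution delivers very different vapour concentrations for different compounds.

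Next I'd run dilution series of the three, from roughly 0.001% to 1%, to rank their thresholds and see whether the responses saturate. Then I'd test close analogues of each to find which features matter, alongside acetic acid, given IR64a's role in acid sensing. Finally, I'd image the native IR64a neurons at their antennal lobe glomeruli, in wild-type and IR64a mutant flies, to learn whether the same compounds act through this receptor in its normal setting.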